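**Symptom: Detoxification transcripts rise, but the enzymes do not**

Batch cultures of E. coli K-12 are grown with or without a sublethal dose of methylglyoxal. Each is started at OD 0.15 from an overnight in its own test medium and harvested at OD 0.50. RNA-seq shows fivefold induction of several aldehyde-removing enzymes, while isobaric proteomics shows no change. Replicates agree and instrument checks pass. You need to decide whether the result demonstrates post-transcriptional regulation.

**Possible cause:** The control may have started with a stock of these enzymes. Untreated cells can accumulate reactive metabolites overnight and induce the same genes as the treatment. Meanwhile, treated cells may destroy the added compound and relax, ending with less enzyme than the controls. Using each test medium for its own overnight does not prevent this reversal. After inoculation, mRNA resets in minutes, but stable protein must be diluted by growth.

**What to do:**

1. Divide starting density by harvest density to obtain the inherited fraction, f. Here it is 0.3, after about 1.7 doublings.

2. Measure the affected enzymes in each inoculum separately. This is the most important check. Express the treated level, T, and control level, C, relative to steadily growing controls. Stationary-phase expression data from each medium are a weaker substitute. RpoS or TnaA can support carryover, but their absence does not exclude it.

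3. Predict the protein ratio as [fT + (1 − f)r]/[fC + (1 − f)], assuming stable protein and a constant mRNA ratio, r. With r = 5, assuming T = C = 1 gives 3.8. If instead T = 3 and C = 12, it gives about 1.0.

4. Inspect abundances. Hidden induction predicts plentiful enzyme in both conditions despite little control mRNA. Standardize RNA and protein log ratios separately to allow for isobaric compression.

5. Repeat with more dilution, preferably from exponential precultures. Bringing the control's excess below 10% takes log2[(C − 1)/0.1] doublings, or about seven for C = 12. Carryover predicts that protein ratios will move toward transcript ratios.

**What to report:** Evidence for this explanation is circumstantial, and the affected genes vary with conditions. Until you have checked, report transcript induction without a detectable protein difference, give the doublings, and mention carryover as plausible. Favor post-transcriptional regulation if the mismatch outlasts extensive dilution, the enzyme is short-lived, or the measured inocula cannot explain it.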